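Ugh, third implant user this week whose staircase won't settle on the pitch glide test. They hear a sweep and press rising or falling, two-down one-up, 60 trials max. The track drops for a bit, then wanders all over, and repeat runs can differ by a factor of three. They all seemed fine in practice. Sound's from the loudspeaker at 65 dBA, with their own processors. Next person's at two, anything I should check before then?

My best bet is that performance changes very little, or unevenly, with sweep size. Listeners tend to call high sounds rising, even with roving, so if bigger sweeps reach higher, big falls can get harder as the staircase tries to help. Also, through a processor, a small sweep crossing a channel boundary can be easier than a larger one that doesn't, and your 71% target is close enough to chance for lucky guesses to send the track wandering.

Before two, pool each person's runs and plot percent correct against sweep size, separately for rises and falls, then split by frequency range if you rove it. A plateau or dip supports this. Errors on big or high falls and low rises point to pitch height, while other differences between frequencies call for separate tracks. Late errors on big sweeps in both directions suggest fatigue or losing hold of the labels, so add breaks, feedback and occasional easy trials.

Next, record a few sweeps at head position, since speaker and room resonances can create misleading loudness changes. If the level swings by more than a few dB, move the chair closer and recalibrate. Run one track yourself to catch any staircase bug, and ask for a program with noise reduction and automatic scene selection off, if they have one.

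If it's still unclear at two, use fixed sweeps of 1, 2, 4, 8 and 16 semitones around one centre frequency, with 30 shuffled trials each, adding 24 semitones if 16 is hard. That takes about ten minutes and gives you usable scores even when there's no clean threshold.

If height is the culprit and you don't need direction labels, play a reference, then its copy and its reversal in random order, and ask which differed. Sharing one frequency range largely removes the bias.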